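Can a wash carry off the very thing being measured? When magnetic particles collect fluorinated pollutants from milk, acetone meant to remove fat can release the pollutants too, probably because their grip is partly hydrophobic. The extract collected afterwards may then read falsely low. A solvent chosen for a contaminant can also move the target.

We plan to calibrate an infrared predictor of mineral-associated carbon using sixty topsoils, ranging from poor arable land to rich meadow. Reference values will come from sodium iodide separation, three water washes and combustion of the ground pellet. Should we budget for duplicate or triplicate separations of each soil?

Every replicate would pass through a cleanup whose liquid goes unmeasured, and averaging cannot restore what each one loses. Water corresponds to the acetone, salt to the fat, and organic matter to the pollutants. The predictor would learn low values, probably with the largest errors in rich soils.

The milk analyst can keep the acetone and analyse it. Here it is simpler to skip the wash, because three washes of a sodium-treated pellet remove around a tenth of soil carbon.

1. Verify that the iodide powder has negligible C and N.
2. Aspirate thoroughly and dry pellets unwashed at about 50 °C.
3. Weigh and grind them with their salt, and store in a desiccator.
4. Calculate pool carbon as concentration × salt-inclusive mass / starting dry soil mass.
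5. Choose the replicate number from the scatter among unwashed pilot separations.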